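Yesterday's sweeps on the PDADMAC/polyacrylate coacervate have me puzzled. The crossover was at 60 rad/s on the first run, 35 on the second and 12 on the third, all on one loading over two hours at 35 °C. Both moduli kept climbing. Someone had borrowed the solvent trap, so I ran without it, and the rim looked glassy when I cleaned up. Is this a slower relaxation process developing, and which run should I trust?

This is almost certainly drying. Two hours uncovered at 35 °C concentrates the polymer, which raises both moduli and slows relaxation, and the glassy rim is the giveaway. The edge contributes most to the torque, so even a thin skin distorts the result.

The first run is closest to the truth, but treat 60 rad/s as provisional and probably a little low. Discard the other two.

For the repeat, I would do the following:

1. Load fresh coacervate that has equilibrated with its supernatant at 35 °C, and trim and cover it promptly.
2. Fill the solvent trap with supernatant or a matching salt solution. If it is still missing, coat the exposed edge with low-viscosity mineral oil.
3. Wait five to ten minutes, then sweep from high to low frequency. Stopping at 1 rad/s captures your crossover in a few minutes.
4. Repeat the sweep after one and two hours. Moduli holding within about 5 to 10% would confirm that evaporation was responsible.

If they still climb with the edge sealed, the sample may be adjusting its water content to the new temperature or really ageing. Keep a sealed tube at 35 °C for two hours and load from that. If it matches a fresh sample, the drift arises on the rheometer, and if it is stiffer, equilibrate longer before measuring.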